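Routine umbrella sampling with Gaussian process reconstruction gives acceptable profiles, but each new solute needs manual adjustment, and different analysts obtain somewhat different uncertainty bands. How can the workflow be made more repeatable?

Put the whole analysis in one version-controlled script with fixed rules, starting with how the error on each window is estimated. Differing bands usually come from choices about equilibration, block length, hyperparameters and where the profile is zeroed. To see which matters most, have two analysts process the same dataset and swap settings one at a time.

Automate equilibration detection, for example with pymbar's timeseries module, and calculate mean force errors from the autocorrelation time. Extend any window with fewer than about 50 effective samples. Keep those errors for comparison, but let the GP infer one noise variance for mean forces, and another for histogram values if you use them. The noise must also cover kernel mismatch, or the length scale can collapse and need manual rescue. Fixed errors may suffice when the kernel fits well, so compare both against WHAM on a well-sampled solute.

Use one kernel, such as Matérn 5/2, with length scale and amplitude priors drawn from your previous solutes and broad noise priors. Averaging over hyperparameters, noise included, by grid or sampling is steadier than optimizing them and removes most hand tuning, although fixed values are adequate for closely related solutes. Always use the same reference region and interval, such as bulk solvent and 95%, because the reference alone changes the band's shape.

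Validate on three to five varied solutes with independent replicas. If these scatter more than the bands predict, make three replicas standard and report their uncertainty instead. Then pin the software versions and random seeds, keep those datasets as regression tests, and allow logged manual overrides only when a preset check fails, such as disagreement between trajectory halves.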